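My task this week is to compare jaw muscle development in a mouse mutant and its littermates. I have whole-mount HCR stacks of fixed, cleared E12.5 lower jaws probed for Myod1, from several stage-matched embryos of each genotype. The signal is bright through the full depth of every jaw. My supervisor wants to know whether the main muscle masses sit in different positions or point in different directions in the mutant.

Is there any reason to distrust whole jaws for this? They cause trouble when a faint transcript is just starting up in facial mesenchyme and a blank image is taken to mean that it is still off. That kind of onset claim needs fresh-frozen sections. Here every specimen is strongly labeled all the way through, and I am measuring the arrangement of structures I can plainly see. Nothing hangs on a negative. Whole mounts suit the job, and they preserve the geometry I need.

I will use the existing stacks. After masking the genotypes, I will align each jaw to its midline and the same anatomical landmarks, then segment the muscle masses with one consistent rule. For each mass, I will record the position of its center and the angle of its long axis, scaling distances to jaw length in case the mutants are smaller. Left and right values will be averaged so that each embryo counts once. Then I can compare genotypes and show the three-dimensional views beside the measurements.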